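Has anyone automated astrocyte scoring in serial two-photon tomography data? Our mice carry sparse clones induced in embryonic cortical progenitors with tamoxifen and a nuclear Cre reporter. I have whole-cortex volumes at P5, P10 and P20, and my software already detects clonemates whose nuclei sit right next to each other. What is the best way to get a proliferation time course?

The usual shortcut counts each adjoining pair as a fresh division, which greatly exaggerates late proliferation. Sisters disperse less with age and many apparently stay together, so the paired share can hover around a fifth while division almost stops. That figure is tentative, so check it with your labelling.

Pulse age-matched mice with EdU, or stain your collected slices for Ki67. Plot 100 × positive labelled astrocytes / all labelled astrocytes scored, per mouse, against age. That is your time course. Keep the detected pairs as a description of how clones are arranged.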